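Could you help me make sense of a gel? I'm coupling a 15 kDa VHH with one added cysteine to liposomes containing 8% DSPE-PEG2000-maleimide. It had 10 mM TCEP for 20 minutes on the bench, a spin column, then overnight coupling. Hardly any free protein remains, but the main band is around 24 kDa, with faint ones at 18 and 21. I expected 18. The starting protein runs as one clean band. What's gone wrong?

Most likely the TCEP opened the VHH's internal disulfide, giving you three thiols instead of one. Being buried doesn't reliably protect that bond, and 8% maleimide is dense enough to capture all three. Each PEG-lipid adds about 3 kDa, so 18, 21 and 24 fit one, two and three attachments. Reaction with lysines is the runner-up, given the overnight coupling, especially above pH 7.5, but a ladder that stops at three favours cysteines.

To tell them apart, run small couplings after 0, 0.5 and 10 mM TCEP. If milder reduction restores the 18 kDa band, you have your answer, whereas a ladder without TCEP points to lysines. Ellman's assay can confirm three thiols per protein, but desalt thoroughly because leftover TCEP also reacts.

For the next batch, start with 200-fold TCEP over protein for 5 minutes at room temperature or 15 on ice, desalt at once, and couple immediately at pH 6.5 to 7 with 1 mM EDTA. Drop the maleimide lipid to about 4%, replacing the rest with methoxy-PEG lipid, since going to 1 to 2% can cost yield at high loading. Quench with 100-fold cysteine over maleimide after two hours, or continue overnight at 4 °C first if coupling is incomplete. Those changes address both causes.

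Disulfide stability varies between VHHs, so check for a dominant 18 kDa band with little free protein, then remove the free protein by size exclusion. If TCEP still over-reduces, try 0.5 mM for 20 minutes on ice, or the milder 2-mercaptoethylamine, removing it completely before coupling.

I wouldn't use this batch for targeting experiments, since modifying the buried cysteines may disrupt the fold or orientation. Check antigen binding on the new one before scaling up.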